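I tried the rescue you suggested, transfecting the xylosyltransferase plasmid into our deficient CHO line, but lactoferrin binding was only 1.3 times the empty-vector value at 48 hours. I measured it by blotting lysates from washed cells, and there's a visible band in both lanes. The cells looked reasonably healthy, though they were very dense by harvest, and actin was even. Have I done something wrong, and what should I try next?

Probably not. My best bet is that only a minority of cells were transfected, so the blot averaged a real rescue with many uncorrected cells. Background would shrink the difference further, because lactoferrin sticks to plastic and other cell components, and lysing in the well collects that too. A 1.3-fold change on a blot can't establish whether the rescue worked.

I'd repeat it with a single-cell readout. Cotransfect a GFP plasmid at about a tenth of the total DNA, and run wild-type, empty-vector and rescued cells together. Transfect at around 70% confluence and split the next day, since overcrowding can reduce expression and hamper washing. At 48 and 72 hours, detach with EDTA, as trypsin strips proteoglycans. Bind lactoferrin for 45 minutes on ice, wash, and detect it by flow cytometry with a far-red label or antibody. Stain a parallel sample of each with the heparan sulfate antibody 10E4, including a secondary-only control. Microscopy will also do if you have no cytometer.

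If GFP-positive cells regain both signals, the rescue works and efficiency was probably the limitation. Optimise the DNA-to-reagent ratio or simply compare the GFP-positive populations.

If the empty-vector control has a 10E4-positive subpopulation, your stock already contains cells making heparan sulfate, which raise the baseline and mask rescue. These can be present even at low passage and take over within weeks. Get a verified stock, or subclone at 0.5 to 1 cell per well and repeat in a 10E4-negative clone.

If the empty-vector control is uniformly 10E4-negative but wild-type cells barely exceed it for lactoferrin, fix the binding assay first. Titrate lactoferrin downwards, trying roughly 1 to 10 µg/mL in 1% BSA. For blots, move washed cells to a fresh tube before lysis, and include a sample without added lactoferrin to check that the band isn't antibody cross-reactivity.

If wild-type cells behave but GFP-positive mutants remain 10E4-negative, sequence the plasmid and check enzyme expression. Also confirm that your line is the xylosyltransferase mutant, such as pgsA-745, because this plasmid won't rescue pgsB or pgsD cells.

Should transient expression stay too patchy, or you need to keep the blot readout, select a stable pool for about two weeks alongside an empty-vector pool.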